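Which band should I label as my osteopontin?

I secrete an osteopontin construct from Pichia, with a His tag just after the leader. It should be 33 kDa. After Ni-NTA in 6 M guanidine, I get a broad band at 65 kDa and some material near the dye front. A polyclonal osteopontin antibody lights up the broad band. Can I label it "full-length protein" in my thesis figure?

Get Edman sequencing on the 65 kDa band before you label it, and ask the facility to look for mixed starts. Count the residues from each start to the end of your construct and multiply by 110 Da. That is roughly the most polypeptide that species can contain.

Your present evidence also fits a fragment. Yeast proteases cut exposed chains, and O-mannosylation of serines and threonines can slow a piece until it runs well above the intact protein's calculated mass. A polyclonal antibody can still recognize that piece. Nickel resin may capture it without a tag, even in guanidine. Native histidine clusters are the probable reason, although this is an inference, so look for them in your construct.

Next, run anti-His and anti-osteopontin blots side by side. Resolve the dye-front material on a stained peptide gel, since your tag may be on a piece too small to blot well.

Reserve "full length" for a band with evidence for both ends. For now, write "osteopontin-reactive band, apparent mass 65 kDa, possibly truncated."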